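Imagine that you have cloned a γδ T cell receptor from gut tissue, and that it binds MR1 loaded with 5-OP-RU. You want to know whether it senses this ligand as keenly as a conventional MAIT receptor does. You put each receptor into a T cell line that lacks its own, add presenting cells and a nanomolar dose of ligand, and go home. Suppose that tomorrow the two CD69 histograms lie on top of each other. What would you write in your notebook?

You can write that both receptors respond. You cannot yet write that they are equally sensitive. In a transduced line, one MR1-reactive receptor can need about ten times more ligand than another early on and still look just as good by morning. That early difference comes from receptor signalling, and it shows in CD3ζ phosphorylation within minutes. Perhaps CD69 then reaches a ceiling and the weaker receptor catches up, although the reason remains unsettled.

So change when you look, and look at several doses. Confirm surface CD3 and tetramer binding, dilute the ligand from 1 nM down to 0.0001 nM, and harvest at about 4 hours. Carry the receptorless line as your negative control. Give both transduced lines 4 hours on plate-bound anti-CD3 too, because similar responses there tell you that neither has a general signalling fault.

Now gate out the presenting cells, plot mean CD69 intensity against dose, and draw a horizontal line through both rising curves. Write down the ratio of the two doses where it crosses.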